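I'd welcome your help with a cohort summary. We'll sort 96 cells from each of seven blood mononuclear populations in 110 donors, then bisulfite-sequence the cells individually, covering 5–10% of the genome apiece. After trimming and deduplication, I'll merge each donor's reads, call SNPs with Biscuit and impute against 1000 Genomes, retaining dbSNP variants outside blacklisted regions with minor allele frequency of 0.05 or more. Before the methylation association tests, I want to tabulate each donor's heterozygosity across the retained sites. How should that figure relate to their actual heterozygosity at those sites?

The first thing to consider is that bisulfite, besides reporting methylation, makes unmethylated C read as T. That could mimic or conceal alleles at C/T and G/A sites, which make up roughly two thirds of common SNPs. However, the opposite strand preserves the distinction, because G and A are not converted, and Biscuit uses that information. The main cost is about half the informative depth at those sites.

Bisulfite also fragments DNA, so a single cell usually yields only one allele at a covered position. That would badly depress heterozygosity in individual cells, but you are pooling 672 per donor. At 5–10% each, this gives roughly 34–67 independent observations per site, or 17–34 on the informative strand. Even with only ten, the chance of missing one allele altogether is about 0.2%. Coverage will be uneven, but imputation works well for common variants and should recover most thinly covered sites.

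Finally, converted reads map less uniquely, which can favour reference alleles or create false heterozygotes in repeats. Your blacklist and restriction to known common SNPs remove much of this, leaving too little to shift the overall figure substantially.

Each donor's figure should therefore be close to their actual heterozygosity at the retained sites, roughly within a few percent in relative terms, with a slight undercount more likely than an excess. Use the same sites for everyone, and avoid treating missing calls as homozygous reference. The figure describes this common-variant panel and will be far higher than genome-wide heterozygosity per base.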